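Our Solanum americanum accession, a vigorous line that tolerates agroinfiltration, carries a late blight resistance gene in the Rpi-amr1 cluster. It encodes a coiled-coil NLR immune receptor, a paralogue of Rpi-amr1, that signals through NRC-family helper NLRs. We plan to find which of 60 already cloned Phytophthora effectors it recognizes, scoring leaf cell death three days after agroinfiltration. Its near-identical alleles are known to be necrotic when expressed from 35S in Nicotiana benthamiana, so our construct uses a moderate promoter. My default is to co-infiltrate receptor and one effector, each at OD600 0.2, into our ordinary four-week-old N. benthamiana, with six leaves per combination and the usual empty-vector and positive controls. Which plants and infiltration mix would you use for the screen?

For this screen to work, the receptor must be expressed, have a compatible helper, and leave the leaf alive until it meets its effector. N. benthamiana supplies NRC helpers, and the necrosis caused by near-identical alleles suggests that such receptors can signal there. A combined OD600 of 0.4 is modest, and your controls would expose poor delivery or damage from Agrobacterium itself.

The quiet background is less secure. It rests on calling the promoter moderate, yet nothing stated shows that it keeps this receptor below its threshold for autoactivation. Transient expression delivers multiple T-DNA copies per cell, and the necrosis could reflect a mismatch with N. benthamiana partners as well as dose. If the receptor alone kills tissue by day three, all 60 combinations become difficult or impossible to read. A receptor plus empty-vector control would reveal that failure without curing it.

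Lowering the inoculum might help, but without a known effector you could not tell whether a quiet dose still supports recognition. NRC knockout plants should suppress the necrosis along with the response you want, and restoring the helper would probably restore both.

Your accession offers a way around this. It already carries the receptor under native regulation with its own helpers, its vigour argues against appreciable autoactivity, and it tolerates agroinfiltration. Its drawback is that other receptors, including others in the same cluster, could recognize some effectors, and some effectors may be toxic themselves. However, that should leave a short list to resolve, whereas autoactivity threatens the whole screen.

I would therefore screen in the resistant S. americanum accession, infiltrating each effector alone at OD600 0.2 with no receptor construct, and keeping your six leaves, controls and three-day scoring. Before assigning any hit to this paralogue, show that the response disappears when that gene is specifically silenced or knocked out.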